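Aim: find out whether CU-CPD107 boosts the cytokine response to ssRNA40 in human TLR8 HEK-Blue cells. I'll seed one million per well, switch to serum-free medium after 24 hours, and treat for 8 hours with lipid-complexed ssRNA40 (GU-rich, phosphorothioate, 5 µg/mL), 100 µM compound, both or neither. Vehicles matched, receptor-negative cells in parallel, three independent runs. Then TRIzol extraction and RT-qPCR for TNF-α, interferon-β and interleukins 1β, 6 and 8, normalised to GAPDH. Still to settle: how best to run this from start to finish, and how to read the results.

I'm borrowing a cytokine readout suited to monocytes, which assumes the cells can express these genes. HEK cells have working NF-κB signalling, so I expect IL-8 and TNF-α to respond, while the other three may start near the detection limit. That could inflate fold changes, but measuring mRNA avoids any need for cytokine processing or secretion.

TRIzol and reverse transcription also assume ordinary cellular RNA, whereas I'm adding a phosphorothioate oligonucleotide that could co-purify and inhibit the enzyme. Washing should remove most of it, both ssRNA40 arms receive the same dose, and GAPDH should absorb much of any shared effect. To fake a boost, inhibition would need to differ between those arms and between transcripts. That seems unlikely, and raw GAPDH Ct values plus an RNA dilution series would expose it. Stress from 100 µM compound could also induce cytokines, but should appear in the compound-only or receptor-negative wells.

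I'd therefore run it as planned. I'd seed six-well plates, change medium gently at 24 hours, and add the four treatments with matched DMSO and lipid, checking for precipitate and detachment. After 8 hours I'd rinse, lyse in TRIzol, treat with DNase and reverse-transcribe equal RNA amounts. I'd include no-RT controls, especially because interferon-β has no introns, and confirm that GAPDH stays steady.

For each gene I'd calculate ΔΔCt against vehicle within each run, then compare the combination directly with ssRNA40 alone. A reproducible increase, with compound alone near baseline and no equivalent increase in receptor-negative cells, means CU-CPD107 enhances the TLR8-dependent transcriptional response. If compound alone is active, I'd ask whether the combination exceeds the summed responses. Equal responses mean no boost at this dose and time, provided ssRNA40 worked without saturating, and a lower response in healthy cells means inhibition. I'd report undetectable baselines as such, without fold changes.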